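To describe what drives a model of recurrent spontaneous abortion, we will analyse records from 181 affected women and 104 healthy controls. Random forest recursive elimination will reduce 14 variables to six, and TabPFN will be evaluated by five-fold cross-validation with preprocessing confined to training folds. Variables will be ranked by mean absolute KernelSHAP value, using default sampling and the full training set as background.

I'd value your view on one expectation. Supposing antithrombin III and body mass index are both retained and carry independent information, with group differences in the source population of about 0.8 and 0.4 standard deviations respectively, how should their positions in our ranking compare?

Mean absolute SHAP measures how far a variable typically moves the model's prediction. For independent, roughly normal predictors, the log odds change per standard deviation is approximately the standardised group difference. Antithrombin III should therefore contribute about twice as much as body mass index, although the probability scale and the model's flexibility will blur that ratio.

The main question is whether sampling could reverse the order. With 181 patients and 104 controls, each standardised difference has a standard error of roughly 0.12, and the gap between them has one of about 0.18. The expected gap of 0.4 is more than twice that, so reversal should be uncommon, perhaps a few per cent of samples once model fitting is included. KernelSHAP adds essentially no sampling noise, because six variables give only 64 coalitions, which the default budget covers completely.

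Antithrombin III should rank above body mass index, with very roughly twice the mean absolute SHAP value. Their exact places will depend on the other four variables.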